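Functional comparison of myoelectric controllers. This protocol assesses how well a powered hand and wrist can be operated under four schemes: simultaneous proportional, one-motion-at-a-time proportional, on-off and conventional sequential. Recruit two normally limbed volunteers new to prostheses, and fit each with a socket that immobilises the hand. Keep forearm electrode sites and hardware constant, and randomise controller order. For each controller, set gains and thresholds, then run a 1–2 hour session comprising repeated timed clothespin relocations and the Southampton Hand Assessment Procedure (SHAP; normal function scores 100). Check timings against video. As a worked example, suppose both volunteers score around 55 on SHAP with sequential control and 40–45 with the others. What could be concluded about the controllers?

Myoelectric control is a learned skill, in which the user must produce repeatable contractions that the controller can distinguish. SHAP scores depend on task speed, so they also rise as the user learns the objects, socket and compensatory movements. Novices can plausibly gain 10–15 points over their first few sessions, which is the size of the gap here.

Randomising order cannot balance four controllers across two people. If sequential control came late for both, practice could explain its lead. If it came early, the lead is more convincing, but 1–2 hours may still favour the scheme that is quickest to learn over one that is ultimately better.

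Conclude only that these two novices scored higher with sequential control on first exposure, and that all schemes fell well short of normal function. Report the order and clothespin trends alongside the scores. To rank attainable performance, train with each controller over several days until scores level off, then retest more volunteers in counterbalanced order.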